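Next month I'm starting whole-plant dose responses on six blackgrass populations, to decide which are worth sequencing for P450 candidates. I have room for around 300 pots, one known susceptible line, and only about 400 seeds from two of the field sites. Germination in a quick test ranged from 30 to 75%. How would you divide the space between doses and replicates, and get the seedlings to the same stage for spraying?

I would use seven doses plus an untreated control, with five replicate pots each. For six populations and the susceptible line, that is 280 pots for one herbicide. Four plants per pot requires 160 seedlings per population.

- Give the field populations 0.25, 0.5, 1, 2, 4, 8 and 16 times field rate, and the susceptible a doubling series from 1/32 to 2 times, so that both curves are likely to span the ED50.
- At 30% germination, 400 seeds give only 120 seedlings. For scarce lots, keep every dose and use two plants per pot.
- Germinate on paper wetted with 0.2% potassium nitrate, at about 17°C in light and 11°C in darkness. Time a small batch now, so you can start slower lots earlier.
- Transplant seedlings with similar shoot lengths on one day, and spray at two to three leaves. Block by size and randomise within blocks.
- Record survival and shoot weight after three to four weeks, then fit log-logistic curves.

Resistance alone will not identify P450 candidates, so check survivors for ACCase or ALS mutations, as appropriate. If seed allows, drop to four replicates and use the freed pots to test one discriminating dose after malathion, with malathion-only controls. Prioritise populations whose resistance is reduced by malathion or unexplained by target-site mutations.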